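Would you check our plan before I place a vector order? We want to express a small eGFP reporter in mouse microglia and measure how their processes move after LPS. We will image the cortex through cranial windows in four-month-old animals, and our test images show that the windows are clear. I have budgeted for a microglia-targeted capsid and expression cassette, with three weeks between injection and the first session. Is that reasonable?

Keep the targeted vector, and confirm microglial labeling in a few animals at three weeks, checking specificity with Iba1 staining and activation against uninjected tissue.

Such precautions can be excessive for neonatal mouse shake-off cultures in serum. There, single-stranded AAV-DJ with CBh at 5 × 10^4 genomes per cell can provide even, low expression in two days without a detectable rise in inflammatory markers, although results vary among labs and need checking locally. Your microglia are in living adult brain, where poor transduction is a real obstacle. Place the order as planned.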